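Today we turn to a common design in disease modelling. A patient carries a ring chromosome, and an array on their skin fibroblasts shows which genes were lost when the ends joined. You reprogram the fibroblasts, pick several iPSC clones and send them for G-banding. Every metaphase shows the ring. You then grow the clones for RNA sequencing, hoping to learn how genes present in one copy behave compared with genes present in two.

Before you sort those genes, measure copy number in every clone, using DNA from the harvest that supplies the RNA. Sister chromatid exchange can leave rings interlocked or dicentric, so they break, rearrange or vanish, even when the fibroblasts were stable. A ring missing large segments still looks like a ring, and banding sees only dividing cells. Your two reports together therefore cannot establish dosage.

Harvest early, run a SNP array, and compare it with the patient's. Turn each segment's log2 ratio L into mean copy number with C = 2 × 2^L, calibrating noise and signal compression on regions of known dosage. Call genes one-copy or two-copy only where C fits within noise. Exclude intermediate values or model them continuously, and mark gains separately.

Next, look at heterozygosity. Two copies without heterozygosity along the whole chromosome indicate that cells lost the ring and duplicated its normal partner. Check for trisomies elsewhere too.

Some rings do persist for dozens of passages, and you may reuse the patient's breakpoints once the matched DNA confirms them.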